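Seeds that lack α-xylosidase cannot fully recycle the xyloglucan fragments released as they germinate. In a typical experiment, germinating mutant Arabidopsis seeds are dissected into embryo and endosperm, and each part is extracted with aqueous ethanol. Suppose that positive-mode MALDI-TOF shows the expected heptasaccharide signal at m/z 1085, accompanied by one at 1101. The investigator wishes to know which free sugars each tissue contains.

The heavier signal must not be assigned to potassium by default. These seeds can contain substantial oxidized heptasaccharide, whose sodium adduct lies only 0.021 Da from the unmodified potassium adduct, too close for routine MALDI-TOF.

Analyze each tissue by high-resolution LC-MS/MS in negative mode. With no metal attached, the unmodified sugar appears at 1061.341 and the oxidized sugar at 1077.336. Confirm the latter by fragmentation to 941: extra oxygen on the reducing-end hexose increases the usual cross-ring loss from 120 to 136 Da. Report the forms individually, since pooling them can conceal a major product.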